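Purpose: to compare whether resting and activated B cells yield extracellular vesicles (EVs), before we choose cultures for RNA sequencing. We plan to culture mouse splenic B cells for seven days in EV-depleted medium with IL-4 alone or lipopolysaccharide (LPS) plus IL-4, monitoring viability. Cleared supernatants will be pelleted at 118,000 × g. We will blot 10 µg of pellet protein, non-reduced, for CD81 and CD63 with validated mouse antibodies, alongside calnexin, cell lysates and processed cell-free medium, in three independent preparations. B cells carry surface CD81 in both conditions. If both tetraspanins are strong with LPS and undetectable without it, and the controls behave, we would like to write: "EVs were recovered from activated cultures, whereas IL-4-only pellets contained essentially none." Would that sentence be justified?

Your blot will register how much CD81 and CD63 is present in 10 µg of pelleted protein. Your sentence concerns vesicles, so it depends on how closely those two quantities track each other in both cultures.

Validated antibodies, non-reducing conditions and positive lysates would dispose of a failed blot. Processed medium would exclude the medium as the source of the LPS signal, while calnexin and viability would argue against gross cell debris. With three consistent preparations, the positive half of your sentence would be reasonable.

The negative half needs every substantial EV population to carry detectable amounts of one of these markers. However, vesicles can bud from different membranes with different cargo, and activation can change tetraspanin expression and sorting as well as vesicle release. Surface CD81 on resting cells shows that the protein is available, but not that it enters their vesicles. CD63 does not close that gap, because its loading can change with activation too. IL-4-only cells could therefore release plenty of vesicles poor in both proteins and give exactly your predicted blank lanes.

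Equal protein loading adds another ambiguity. Something makes up the 10 µg in the IL-4-only lane, and it could be marker-poor vesicles, co-pelleted medium protein that dilutes a real EV signal, or non-vesicular material alone. Your controls cannot distinguish these. The distinction matters for sequencing, since vesicles lacking these markers can still carry RNA, and you might discard the very comparison you want.

So the sentence would not be justified. You could write: "CD81 and CD63 were readily detected in pellets from LPS plus IL-4 cultures but were undetectable in IL-4-only pellets at equal protein loading." Before excluding the resting cultures, examine both pellets and the processed medium by electron microscopy, comparing membrane-bounded vesicles in matched fractions of each preparation and accounting for viable cell numbers.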